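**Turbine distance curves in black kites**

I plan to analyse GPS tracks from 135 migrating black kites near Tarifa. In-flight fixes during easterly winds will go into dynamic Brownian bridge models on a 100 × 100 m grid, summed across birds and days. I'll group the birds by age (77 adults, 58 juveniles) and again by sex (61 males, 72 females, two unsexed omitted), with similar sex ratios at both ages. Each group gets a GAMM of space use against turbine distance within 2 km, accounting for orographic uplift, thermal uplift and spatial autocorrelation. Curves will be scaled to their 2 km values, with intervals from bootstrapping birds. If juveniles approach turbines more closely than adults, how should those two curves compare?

Let's ask what separates the two curves besides avoidance. We have 77 adults and 58 juveniles, so summed space use will differ through numbers and tracking time alone. That is a multiplicative factor, and dividing each curve by its own 2 km value removes it, provided we scale on the response scale. Differences in uplift along their routes are addressed by the covariates.

Could reusing the birds for the sex comparison make the curves look alike? No bird is both adult and juvenile, and regrouping them later changes nothing in the age fits. Sex could distort the age contrast if its proportions differed substantially between ages, but they are similar.

We should also consider that the bridges and 100 m cells smear positions into the space near turbines. With comparable fix intervals, this softens both curves without reversing their order. It would hide the difference mainly if that were confined to about one cell.

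So we expect the juvenile curve to lie above the adult curve near turbines, with a shallower dip or a decline that begins closer in. Both reach one at 2 km by construction, so we should judge the gap at short distances using the bootstrapped juvenile-minus-adult difference.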